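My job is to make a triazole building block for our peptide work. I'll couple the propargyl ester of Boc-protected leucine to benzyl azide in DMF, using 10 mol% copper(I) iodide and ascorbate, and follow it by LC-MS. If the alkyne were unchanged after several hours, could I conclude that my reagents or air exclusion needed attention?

A protected substrate in excess over a metal catalyst makes me pause, since substrates can capture catalysts. Boc-protected caspofungin can give no product, probably because its remaining groups hold copper, so there I'd start with 2,2′-bipyridine and check conversion, as labs' results are mixed.

But that explanation needs a metal-binding site, such as a cluster of hydroxyls and amides. My compound has one carbamate, one ester and a hydrocarbon side chain. It offers no such site, and simple alkynes like it routinely click without added ligand.

So the ordinary reading would stand. I'll run it as written, and if it stalls, I'll replace the copper iodide and ascorbate, check the azide and degas the solvent.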